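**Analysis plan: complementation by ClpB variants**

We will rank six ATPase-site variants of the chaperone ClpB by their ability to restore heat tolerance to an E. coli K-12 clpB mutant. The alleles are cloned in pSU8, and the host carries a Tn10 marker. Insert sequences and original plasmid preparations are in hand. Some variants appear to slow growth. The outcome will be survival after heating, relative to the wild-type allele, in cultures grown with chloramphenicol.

Survival will be attributed to an allele only after its backbone has been verified. With burdensome inserts, selection at 25 to 40 µg/ml can enrich plasmids carrying host IS10 immediately upstream of cat. Insert sequencing would pass these plasmids, and the ranking would then compare constructs that differ outside clpB.

All strains will therefore receive about 10 µg/ml from transformation onwards, with minimal passage. We will raise this only if untransformed cells grow.

Because one substitution can change susceptibility, every variant's assay cultures will be digested alongside the original DNA, using enzymes that separate insert from backbone without cutting IS10. Any backbone band 1.3 kb above the design will prompt PCR and sequencing across the cat promoter to identify IS10 and its 9 bp flanking duplication. Affected cultures, including mixtures, will be reported, excluded and regrown from unaffected clones. We will also check for deletions, since the dose guidance rests on little evidence and may not transfer to ClpB.

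Variants will then be ranked by surviving fraction divided by that of the wild-type control.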